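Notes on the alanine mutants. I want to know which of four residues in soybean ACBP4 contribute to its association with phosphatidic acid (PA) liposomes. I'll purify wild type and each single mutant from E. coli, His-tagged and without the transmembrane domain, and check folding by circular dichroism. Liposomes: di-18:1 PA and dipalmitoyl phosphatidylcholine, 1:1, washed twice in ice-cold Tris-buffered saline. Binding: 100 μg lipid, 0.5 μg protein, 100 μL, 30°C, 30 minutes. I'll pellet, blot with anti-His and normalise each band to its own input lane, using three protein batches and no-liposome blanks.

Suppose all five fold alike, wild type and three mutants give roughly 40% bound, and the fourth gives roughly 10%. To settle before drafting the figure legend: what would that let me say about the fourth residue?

A pelleting assay counts any protein that sediments, so the first question is whether the bands represent liposome association. Aggregation or sticking to the tube would have to supply most of the wild-type signal to create a gap of 30 percentage points. The no-liposome blanks would expose this, and similar circular dichroism spectra argue against gross misfolding. Normalising to each input also handles differences in protein amount and antibody response.

The lipid mixture deserves a thought because dipalmitoyl phosphatidylcholine melts at about 41°C, whereas di-18:1 PA is fluid. At 30°C, and during the cold washes, the membranes may contain ordered regions alongside PA-rich fluid ones. That could influence absolute binding, but all five proteins meet the same surface, and 40% binding shows that it is accessible. Lipid is also in roughly ten-thousandfold molar excess, so competition for space should be negligible. Neither feature offers an artefactual reason for one mutant to bind less.

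The remaining issue is whether the residue recognises PA itself or supports membrane association more generally, through charge or hydrophobic contact. Either is plausible, and this experiment does not distinguish them, but both count as contributing to association with these liposomes. A claim of headgroup specificity would need comparisons with phosphatidylcholine alone and with another anionic lipid.

With low blanks, the result supports the conclusion that the fourth residue contributes substantially to ACBP4 association with PA-containing liposomes. A suitable legend would read: "Alanine substitution of residue X reduced binding of ACBP4 lacking its transmembrane domain to PA/DPPC (1:1) liposomes from approximately 40% to 10% of input, without a detectable change in secondary structure. The other three substitutions had no detectable effect." The legend should stop short of claiming direct contact with PA or an absolute requirement for the residue.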